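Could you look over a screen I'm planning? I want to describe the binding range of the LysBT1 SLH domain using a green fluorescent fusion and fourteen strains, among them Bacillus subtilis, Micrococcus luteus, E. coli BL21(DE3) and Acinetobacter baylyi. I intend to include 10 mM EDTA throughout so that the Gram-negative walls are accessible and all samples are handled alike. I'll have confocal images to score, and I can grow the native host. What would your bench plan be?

Make one major change: test all fourteen strains without EDTA as well. This domain labels untreated BL21(DE3) and fails to label it in 10 mM EDTA, so your present design would miss at least one binder. Geobacillus stearothermophilus behaves the same way, which is why your Gram-positives need both conditions too.

1. Grow each strain and the native host to exponential phase. Wash the cells and divide each suspension in two, even where you expect no binding.

2. Give both portions 0.16 µM fusion protein in 50 mM Tris-HCl, pH 7.4. Include 10 mM EDTA in just one. Prepare matching negative controls with the fluorescent tag alone.

3. Incubate for one hour at 37°C, then wash twice.

4. Image intact cells with identical acquisition settings. Confirm that the host labels and the tag alone does not.

5. Read each strain as a pair. Signal confined to untreated cells is EDTA-sensitive binding, and signal confined to treated cells is treatment-dependent binding. If both portions label, either condition detects binding. If neither does, write "no detectable binding."

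6. Before describing a surprising positive as specific, repeat the assay with 0.16 µM of the R240A mutant, which does not label the native host. Loss of signal supports attachment through that binding site. If signal remains, report it as possibly nonspecific.

When you write this up, bear in mind that the pairs reveal whether EDTA hides binding without locating the ligand or explaining the loss. EDTA might remove a surface ligand, or it might sequester divalent cations needed for attachment, perhaps as nonspecific bridges. Neither account is established, and both leave you needing untreated cells. Add those tubes from the first run and build your binding range from the paired results.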